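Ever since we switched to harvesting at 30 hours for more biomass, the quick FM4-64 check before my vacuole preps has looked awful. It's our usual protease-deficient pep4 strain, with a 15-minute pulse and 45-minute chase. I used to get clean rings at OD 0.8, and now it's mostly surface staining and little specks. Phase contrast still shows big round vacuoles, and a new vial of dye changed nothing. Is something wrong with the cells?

Probably not. Your chase is most likely too short now. By 30 hours in ordinary glucose medium, the cells are usually approaching stationary phase, and FM4-64 reaches the vacuole much more slowly. Your log-phase timings leave it at the surface and in endosomes, which would be your specks. Even wild type calls for about three hours at this stage, and pep4 cells can be slower still. Big round vacuoles by phase contrast fit that explanation, and the new vial makes bad dye unlikely.

For a quick check on the day, I'd use phase contrast, perhaps with 100 µM CMAC for 15 to 30 minutes, which labels the lumen without needing endocytosis. If you need FM4-64, try chases of three, four and five hours in the culture's own spent medium, timed to end at harvest. Even those may not give clean rings in your strain, so check against phase contrast.

Cell density may contribute too, because the same culture volume now contains many times more cells competing for dye. Dilute a sample to about OD 0.8, pulse for 30 to 60 minutes at 30°C, wash, and chase with shaking. Use spent medium here too, since refeeding starts to remodel vacuoles.

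To confirm it, stain log-phase cells, 30-hour cells and 30-hour cells given three hours in fresh medium side by side at equal density. If refeeding restores the rings, growth phase is the explanation. If it doesn't, check viability with methylene blue, since pep4 strains tolerate starvation poorly.

The bigger concern is the prep itself. Older cells have tougher walls and spheroplast less readily, and pep4 vacuoles accumulate undigested autophagic bodies as nutrients run out. You could get a lower yield per gram, and vacuoles that behave differently from your earlier batches.

For fusion or transport assays, I'd return to OD 0.8 to 1 and get the biomass from more flasks, adjusting the inoculum so that they're ready in the morning. If you'd rather keep the 30-hour harvest, compare its yield and activity with one log-phase prep before committing.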